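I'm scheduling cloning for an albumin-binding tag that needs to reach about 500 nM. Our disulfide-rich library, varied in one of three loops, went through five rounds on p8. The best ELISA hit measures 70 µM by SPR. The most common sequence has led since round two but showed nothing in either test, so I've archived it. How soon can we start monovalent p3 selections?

Schedule another p8 stage first, and retrieve that archived clone to mature beside your hit. Avidity can select binders below both detection limits, and these sometimes mature best, though nobody knows how often. Check whether your confirmed peptide competes with its phage, suggesting a common site. Pan pooled single-position NNK variants, sparing cysteines, for two rounds, and reject the clone if recovery and residue preferences are the same without albumin. Then randomize the two unvaried loops in separate p8 libraries, preserving the selected loop. Start p3 once binding improves, because losing avidity now could eliminate this lineage.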